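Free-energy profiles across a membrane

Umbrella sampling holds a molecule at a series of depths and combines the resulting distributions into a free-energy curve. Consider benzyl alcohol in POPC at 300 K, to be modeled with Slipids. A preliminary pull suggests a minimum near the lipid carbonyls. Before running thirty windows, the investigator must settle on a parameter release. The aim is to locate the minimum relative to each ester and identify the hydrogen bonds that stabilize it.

A profile computed straight away with the 2020 release could converge well yet assign the minimum to misplaced landmarks. That release improves headgroup and glycerol order, but roughly quadruples the sn-1 order error and levels the esters, leaving area per lipid essentially unchanged. Longer windows cannot repair this.

First simulate pure bilayers with the original and updated parameters under identical conditions. Obtain each hydrogen's order parameter, S = ⟨3cos²θ − 1⟩/2, where θ is the C–H bond's angle to the membrane normal. Evaluate the mean absolute error against NMR for each chain apart from the headgroup and glycerol. On sn-1, a gap exceeding 0.02 between the two hydrogens of C2 or C3 is spurious. Then require the ester offset, |z(sn-2)| − |z(sn-1)|, measured from the midplane, to be positive by more than its block-averaged uncertainty.

These criteria favor the original, at the cost of less reliable glycerol contacts. The expected offset is a structural inference, and the consequences for solutes are untested, so windows near the minimum should be repeated with both releases.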